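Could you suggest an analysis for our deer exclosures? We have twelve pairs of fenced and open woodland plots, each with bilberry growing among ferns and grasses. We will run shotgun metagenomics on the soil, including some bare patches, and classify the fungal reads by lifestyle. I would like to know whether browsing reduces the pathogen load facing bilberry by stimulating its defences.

Most people would first compare total pathogen shares across the fences. Yet one taxon, perhaps a fern specialist, could drive that contrast. Such dominance is known from potted grass, so check whether it applies in woodland. Repeat the paired analysis without the dominant responder, compare effect sizes, and research the leading taxa's hosts. Absence from bare patches cannot name a host. If the contrast fades, assign it mostly to that taxon, and try inspecting bilberry and its neighbours for infection if the host is unsettled. Test defences only once the response involves plausible bilberry pathogens.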